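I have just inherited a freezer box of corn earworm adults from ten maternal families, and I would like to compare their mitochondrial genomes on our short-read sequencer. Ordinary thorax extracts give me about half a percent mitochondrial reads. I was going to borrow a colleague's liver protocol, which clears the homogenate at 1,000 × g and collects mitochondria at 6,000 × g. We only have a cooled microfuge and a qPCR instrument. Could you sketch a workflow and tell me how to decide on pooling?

Your equipment is fine, but the liver protocol would have you pour away the best fraction. With moth thorax, 1,000 × g fails to remove a lot of the nuclear DNA, which then lands in the 6,000 × g pellet. Expect that pellet to be no better than your ordinary extracts, and possibly worse. Treat that spin as a cleanup and add a faster one afterward.

**Prepare the tissue.** For each family, put three thoraces in a Dounce with 1 mL of cold buffer containing 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl at pH 7.8. Frozen material is suitable. Homogenize it and keep a small portion as your reference.

**Separate the fractions.** Set the microfuge to 4 °C and 10 minutes. Spin at 1,000 × g, move the liquid to a new tube, and spin at 6,000 × g. Move the liquid again and spin at 13,000 × g. Extract this last pellet for sequencing, and extract the middle pellet and reference as controls.

**Measure the result.** Amplify a mitochondrial gene and a single-copy nuclear gene from all three extracts. Work out ΔCt = Ct(nuclear) − Ct(mitochondrial), followed by E = 2^(ΔCt of fraction − ΔCt of reference). You are hoping for E in the tens for the last pellet, while the middle one will probably be around one or below.

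**Settle the middle speed before using the whole box.** These settings have not been widely validated. Split one cleared homogenate four ways, try 2,000, 4,000, 6,000 and 8,000 × g, and finish every supernatant at 13,000 × g. Keep whichever setting maximizes final enrichment without leaving you short of library input.

**Plan the pool.** Predict the mitochondrial fraction as Ep/(1 − p + Ep), using your p of 0.005. If E were 60, that would be about 23%. Reads can fall short of the qPCR forecast, so sequence one library shallowly and base the pool on that.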